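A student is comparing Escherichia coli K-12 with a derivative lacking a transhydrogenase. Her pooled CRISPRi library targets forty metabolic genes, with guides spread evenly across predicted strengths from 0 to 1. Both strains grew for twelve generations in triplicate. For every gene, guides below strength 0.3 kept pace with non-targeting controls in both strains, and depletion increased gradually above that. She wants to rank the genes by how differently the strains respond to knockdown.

1. What is the usual ranking, and when does it fail?

Area between fitness curves can miss already sensitive genes, whose differences appear only with the weakest guides. Such genes require also comparing fitted fitness at zero strength and combining both hit lists.

2. Does that apply here?

No. Her weak guides are harmless in both strains, so the curves start together near zero fitness cost.

3. How should she proceed?

She should rank by area, averaging mutant minus reference fitness across strengths, with 95% intervals that include replicate variation. Negative scores indicate greater mutant sensitivity.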